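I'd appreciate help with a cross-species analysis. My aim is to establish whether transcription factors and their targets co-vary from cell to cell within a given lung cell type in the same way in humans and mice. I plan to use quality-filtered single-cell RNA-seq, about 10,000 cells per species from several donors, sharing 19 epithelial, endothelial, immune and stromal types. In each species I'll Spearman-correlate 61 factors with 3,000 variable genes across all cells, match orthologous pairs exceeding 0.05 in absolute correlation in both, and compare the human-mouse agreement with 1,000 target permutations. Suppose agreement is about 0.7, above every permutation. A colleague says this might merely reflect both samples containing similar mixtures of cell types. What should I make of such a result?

A correlation across all cells responds to two things: genes rising and falling together within a cell type, and genes having high average expression in the same types. Only the first addresses the aim. In a mixture of epithelial, endothelial, immune and stromal cells, the second is usually much larger, because markers switch from nearly absent to abundant between lineages, while fluctuations within a type are modest and obscured by sparse counts.

Consider what would appear if there were no within-type covariation at all. NKX2-1 would still correlate with surfactant genes, ERG with endothelial genes and SPI1 with myeloid genes, and each would correlate negatively with markers of other lineages. Humans and mice share these identities, so the patterns would agree even with somewhat different cell proportions. This alone could readily produce 0.7.

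The safeguards do not remove it. Choosing variable genes and requiring an absolute correlation above 0.05 in both species enriches for these very markers. Permuting targets destroys the shared cell-type pattern along with everything else, so beating all 1,000 permutations is expected whether or not within-type covariation is conserved.

The colleague's objection therefore holds. The result would support conserved cell-type expression patterns, but would leave the within-type question unanswered. Correlations should be calculated separately within each sufficiently abundant type, accounting for donor and sequencing depth, and then compared between species without selecting pairs on their strength in both. With about 500 cells per type on average, sampling error is roughly 0.045 per correlation, so rare types will say little, and agreement between donor subsets within a species should serve as the benchmark. A direct diagnostic is to shuffle each gene independently among cells of the same type and donor and rerun the original analysis. Most of the 0.7 will probably survive, although all within-type covariation has been erased.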